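How can a working inhibitor leave no trace? I've been reading about Yersinia screens in which a reporter dims when bacterial protein secretion is blocked. Modest inhibitors leave it bright, probably because the feedback responds only to severe blockage. More generally, an indirect signal can stay put while much of an activity disappears.

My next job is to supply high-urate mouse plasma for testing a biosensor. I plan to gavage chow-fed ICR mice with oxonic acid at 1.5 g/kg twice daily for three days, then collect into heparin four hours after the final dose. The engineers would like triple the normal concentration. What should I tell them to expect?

For secretion, read uricase activity, and for the reporter, plasma urate. Enough enzyme probably escapes this regimen to keep clearing urate, so I could deliver plasma indistinguishable from a saline animal's. Unlike the screeners, I can't solve this by switching readouts, since urate is the product.

I won't promise tripling on the strength of injection papers. Even adding 1.5 g/kg inosine, a precursor, to each dose gives only about 120 µM. Reports conflict, however: seven daily oral doses of inhibitor alone, at 250 mg/kg, can raise urate in Kunming mice, with kidney damage.

First I'll compare saline, each compound and the combination at one, two, four and eight hours, then quote the concentration I actually get.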